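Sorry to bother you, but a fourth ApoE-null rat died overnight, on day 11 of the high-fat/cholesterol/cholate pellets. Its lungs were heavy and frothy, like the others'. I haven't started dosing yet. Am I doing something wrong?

The diet is the likeliest cause, and nothing here points to your handling. A Paigen diet with about 21% fat, 1.25% cholesterol and 0.5% cholic acid can kill a whole group of ApoE-null rats within two weeks, although wild types tolerate it for months. They clear lipoproteins poorly, and the overload appears to cause pulmonary edema, which fits those heavy, frothy lungs. Tolerance varies between labs, so check your formulation and confirm by necropsy, since appearance alone can't separate lung injury from heart failure.

Take the survivors off those pellets today, return them to regular chow and call your vet now. Hold off dosing, and report the deaths as your protocol requires. Weigh daily and check at least twice daily, including late in the day. Death can be sudden, so don't be reassured by steady weight. Fast or labored breathing, blue or pale feet, or marked lethargy needs immediate assessment and probably euthanasia. Avoid anesthesia and unnecessary restraint in rats you hope to recover.

Refrigerate this carcass without freezing it, and ask for a necropsy today covering lung, heart, aorta, kidney and liver. Have some tissue frozen for Oil Red O, because paraffin processing removes fat. Froth can also form after death, so fresh tissue from any euthanized rat will tell you more. If survivors are stable enough to bleed, measure cholesterol, triglycerides and liver markers, warning the lab that the plasma may need dilution.

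The main alternatives are respiratory infection and a misformulated or spoiled batch. Healthy chow-fed knockouts in the same room point toward the food, whereas sick neighbors or pneumonia on histology call for isolation and pathogen testing. Keep the bag and some frozen pellets, and ask the supplier to verify that lot's composition.

For the restart, pilot a cholate-free Western diet, about 21% fat and 0.15 to 0.2% cholesterol by weight, in four to six fresh knockouts. The fat itself may contribute, so consider lowering it to 15%. You can introduce the diet over a week or two, but don't count on that to prevent deaths. Follow survival and weekly lipids for at least a month on the full diet before committing the rest. If that's also poorly tolerated, use chow and a longer study, since these rats are hypercholesterolemic anyway. Analyze the current survivors separately, because lingering injury could later look like drug toxicity.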